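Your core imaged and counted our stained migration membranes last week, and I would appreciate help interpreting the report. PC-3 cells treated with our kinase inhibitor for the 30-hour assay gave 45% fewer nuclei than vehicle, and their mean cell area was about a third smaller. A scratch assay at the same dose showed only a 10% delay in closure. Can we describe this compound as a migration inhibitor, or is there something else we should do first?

I wouldn't call it a migration inhibitor yet. The report shows that fewer cells were on the underside at 30 hours, which could also reflect reduced growth, survival or attachment. With only a 10% scratch delay, which may be within that assay's variation, those need excluding first.

The leading alternative is fewer cells overall. PC-3 cells can roughly double in 30 hours, so growth arrest or some death could explain much of a 45% drop. Plate cells in ordinary wells with the same dose and media, then count them at 30 hours with a live/dead stain. Direct counts are safer than MTT or ATP assays because kinase inhibitors can alter metabolism. A similar drop there would largely account for your result.

Next is impaired adhesion or spreading, which the smaller area would fit, although dying cells also shrink. Seed treated and vehicle cells on the same coating as your inserts, wash gently after an hour and count what remains. It is also worth checking the existing images now, since condensed or fragmented nuclei suggest death, while normal nuclei in compact cells favour a spreading defect.

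Poorly anchored cells can also cross and then drop into the lower well, which membrane images cannot show. Repeat the 30-hour assay and count the well floor and viable floating cells too. Scale field counts to each surface's area before adding them, since a 24-well floor is about six times the size of the membrane. If the total matches vehicle, that suggests weaker anchoring with unchanged crossing.

A real migration effect is still possible, because crossing pores as single cells makes different demands from moving as a sheet. To test it, repeat the transwell for 12 to 16 hours at three or four doses, with drug in both chambers, in three independent experiments. Include unswabbed inserts so that you can express migrated cells as a fraction of all cells, adding any that fell off to both counts. If the results remain ambiguous, time-lapse tracking of single cells measures speed independently of cell number.

If total crossing falls at a dose that spares cell number and attachment, the claim is justified. Until then, you could write that "treatment reduced the number of cells on the lower membrane surface by 45% at 30 hours, with little effect on scratch closure."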